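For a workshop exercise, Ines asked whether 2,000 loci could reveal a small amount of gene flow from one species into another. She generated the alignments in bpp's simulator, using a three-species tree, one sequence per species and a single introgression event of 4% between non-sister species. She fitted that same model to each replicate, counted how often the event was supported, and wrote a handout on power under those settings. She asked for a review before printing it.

A few percent of introgression, one sequence per species and only three species would call for caution with real genomes. There, a decisive verdict can appear or vanish when species are added or gene flow elsewhere in the tree is modelled. One would vary both, include an all-species run, and call any disagreement unresolved.

Ines generated her own alignments, however. Her three species are the whole system, the fitted event is the only one that occurred, and each sequence is a true haplotype. Nothing has been left out, so her design answers her question and needs no larger species sets.

She should finish in the usual way. After checking convergence, she can compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01) for each replicate, where φ is the introgression probability. With a uniform prior, this is 0.01 divided by the fraction of posterior samples below 0.01. She should check a threshold of 0.001 as well, then report the proportion of replicates with B above 100. The handout correctly describes this as power under her stated settings and can go to print.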